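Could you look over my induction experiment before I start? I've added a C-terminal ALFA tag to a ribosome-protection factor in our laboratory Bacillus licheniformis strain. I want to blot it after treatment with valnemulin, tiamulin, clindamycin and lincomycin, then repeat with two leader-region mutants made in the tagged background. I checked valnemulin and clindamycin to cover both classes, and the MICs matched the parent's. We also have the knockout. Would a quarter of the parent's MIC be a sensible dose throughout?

Hold off on that dose, because tiamulin and lincomycin are still untested. Drugs sharing a binding site can respond differently to a tag, with one unaffected and another's MIC falling eightfold. Nobody can yet predict which, so here is what I would do.

Start by plating parent, ALFA strain and knockout together against all four drugs in doubling dilutions. To save space, give each strain its own range, taking the ALFA strain at least 32-fold below the parent's MIC.

For each drug, work out parent/ALFA for the cost and ALFA/knockout for the surviving protection. Repeat any single-step difference. You can live with a cost if protection is clear throughout. Around eightfold is reassuring, though it isn't an established threshold. Anything near the knockout calls for a new tag.

Next, titrate downward from each ALFA MIC to 1% or less, checking both growth and blots to locate the best induction.

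Finally, judge your leader mutants against the ALFA strain and report the tag's cost drug by drug. If you need the native dose response, measure transcripts in the untagged parent too.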